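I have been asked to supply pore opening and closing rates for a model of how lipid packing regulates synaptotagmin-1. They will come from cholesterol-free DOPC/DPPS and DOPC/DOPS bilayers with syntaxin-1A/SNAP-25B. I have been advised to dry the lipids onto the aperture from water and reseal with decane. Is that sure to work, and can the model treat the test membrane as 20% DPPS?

I can rely on it to make recordable bilayers with these lipids and SNAREs. I cannot rely on it to give exactly 20% DPPS. Water and decane together may bring DPPS in, but decane may instead favor DOPC and leave the membrane short.

It is still the method I need. DPPS does not dissolve in decane, on the evidence of bench work rather than a solubility assay, so painting is out. Borrowing DOPS rates would mislead the model, because synaptotagmin-1 penetrates and stabilizes pores with DOPS, while DPPS largely prevents both.

For each membrane I will mix 5 µl of 30 mM lipid in water with 1 µl of t-SNARE liposomes and dry it over the aperture, cup horizontal, for an hour under vacuum. Then I will mount it immediately, add trans buffer, press to unplug, fill cis and brush on plain decane. After exchanging the cis buffer and adding nanodiscs, I will record in 0.5 mM BAPTA or 0.5 mM free calcium.

I will give the modelers two sets of rates from identically prepared bilayers, labeled as 80:20 starting mixtures, and have them fit lipid type as a category.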